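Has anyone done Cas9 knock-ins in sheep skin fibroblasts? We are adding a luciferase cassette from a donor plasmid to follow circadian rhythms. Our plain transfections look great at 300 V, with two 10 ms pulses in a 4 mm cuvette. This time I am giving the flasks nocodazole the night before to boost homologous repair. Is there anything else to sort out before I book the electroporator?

Yes, turn it down. Fibroblasts arrested overnight become fragile, and your normal pulse could kill the majority. Try 250 V after 15 hours of arrest, comparing 225 and 300 V, and keep whichever leaves the most live transfected cells.

Pretreating barely improves knock-in anyway. Consider pulsing untreated cells as usual with 70 µg/ml nocodazole in the cuvette, then plating drug-free, which might give about fourfold more apparent knock-in. That comes from one mouse reporter line, and reports elsewhere conflict, so test your sheep cells against a DMSO-only cuvette first.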